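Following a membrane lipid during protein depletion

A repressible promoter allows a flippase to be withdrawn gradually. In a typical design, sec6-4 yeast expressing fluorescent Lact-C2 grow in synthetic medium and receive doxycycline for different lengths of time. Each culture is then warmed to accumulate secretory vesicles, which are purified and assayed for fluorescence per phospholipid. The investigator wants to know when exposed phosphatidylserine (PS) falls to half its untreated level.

The halfway point lies midway between the untreated signal and the signal of vesicles containing no PS. The latter can be far above zero, perhaps two-thirds of the untreated value in synthetic medium. A curve plotted simply as a percentage of untreated cells may therefore never reach 50%, even when all exposed PS has gone.

To locate this floor, prepare vesicles in parallel from a sec6-4 cho1Δ strain expressing the same probe. Use the same medium, supplementing every culture with 1 mM ethanolamine. The floor appears much lower in rich medium, but its size rests on little evidence and must be measured locally.

With F denoting fluorescence per phospholipid, calculate at each time:

E(t) = [F(t) − F(cho1Δ)] / [F(untreated) − F(cho1Δ)].

Find where E crosses 0.5 in each independent series, and report the spread. A plateau at the cho1Δ level indicates no detectable exposed PS. The estimate requires well-separated controls and clean vesicle peaks throughout. It also assumes, without proof, that depletion leaves the background unchanged and that the response above it is linear.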